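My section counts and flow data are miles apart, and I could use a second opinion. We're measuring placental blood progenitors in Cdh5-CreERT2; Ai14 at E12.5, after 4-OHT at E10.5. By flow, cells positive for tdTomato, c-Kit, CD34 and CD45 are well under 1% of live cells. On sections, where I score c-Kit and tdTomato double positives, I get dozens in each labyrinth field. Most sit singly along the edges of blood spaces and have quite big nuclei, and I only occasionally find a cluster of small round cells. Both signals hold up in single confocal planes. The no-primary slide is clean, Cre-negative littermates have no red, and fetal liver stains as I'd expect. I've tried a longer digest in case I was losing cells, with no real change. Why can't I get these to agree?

You're most likely counting different populations. Single cells with big nuclei lining blood spaces sound like sinusoidal trophoblast giant cells. They express c-Kit strongly, and an E10.5 pulse with this driver labels them too, probably because they express Cdh5. They are therefore real double positives that pass your controls, but your CD45 gate excludes them. Your occasional small round clusters are better progenitor candidates, and well under 1% by flow is reasonable.

I'd return to your usual digest and do the following:

1. Add CD45 to the sections, as this is the quickest test. Count only small round cells inside fetal vessels, with tdTomato, c-Kit and CD45 belonging to the same cell. Identify those vessels with CD31 or CD34, since red trophoblast also borders maternal spaces. I'd expect most of your current positives to drop out.
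2. Identify the large cells using cytokeratin and CD31 alongside c-Kit, at 63x. Ai14 tdTomato fills the nucleus in both trophoblast and endothelium, so go by the markers. A large cytokeratin-positive cell is trophoblast, while a flat, CD31-positive, CD45-negative cell is endothelium, some of which also carries c-Kit.
3. Compare frequencies per total nuclei across systematically sampled fields, covering the same tissue you digest. Expect only rough agreement, because flow also requires CD34 and recovers trophoblast poorly.

If CD45 stains weakly, use nuclear Runx1 with round morphology instead. Should a large gap persist, compare digested and mechanically dissociated fetal liver to see whether your enzymes strip c-Kit.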